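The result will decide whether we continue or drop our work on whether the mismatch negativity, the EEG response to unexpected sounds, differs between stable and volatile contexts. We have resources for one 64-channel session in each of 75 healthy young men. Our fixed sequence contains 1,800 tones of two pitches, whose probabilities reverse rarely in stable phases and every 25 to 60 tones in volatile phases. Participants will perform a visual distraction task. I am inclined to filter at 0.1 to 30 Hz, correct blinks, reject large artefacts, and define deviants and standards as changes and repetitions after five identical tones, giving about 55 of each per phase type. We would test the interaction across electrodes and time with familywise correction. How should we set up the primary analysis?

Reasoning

The proposed filter preserves the mismatch negativity, and blink correction, artefact rejection and visual distraction are all suitable, so none is a serious concern. Pitch differences should also largely cancel, because the probability reversals let both tones serve as deviants and standards.

Trial numbers are more troubling. The interaction is a difference between two difference waves, so it carries noise from four averages. Assuming single-trial noise of 10 microvolts, 55 trials per cell give an error of about 2.7 microvolts per person, or 0.31 across 75 people, before rejection losses and individual differences. The mismatch response itself is only a few microvolts, so a meaningful modulation might be 0.6. That gives an expected t value near 1.9, whereas correction across electrodes and time can demand about 4. A real effect could easily be missed.

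Requiring five identical tones discards many usable events. Requiring only two should roughly double the deviants, although the exact gain must be counted from the sequence. With 120 trials per cell, the same calculation gives an error of 0.21 and a t value near 2.8. That remains weak for a full search, but gives about 80% power in a single planned test, and averaging over electrodes and time should help further.

Shorter runs may elicit a somewhat smaller mismatch response, but two repetitions already establish an expectation, and the interaction would have to shrink by about a third to cancel the gain. They could also introduce different local histories between phases, which equal weighting of run lengths across phases would address.

The five-tone, whole-scalp analysis therefore carries a considerable risk of ending the project on a false negative. Keep the preprocessing, define changes and repetitions after at least two identical tones, and test the interaction on mean amplitude in one prespecified frontocentral cluster at about 150 to 250 milliseconds. Balance preceding run lengths between phases, and drop the work only if the confidence interval excludes the smallest effect worth pursuing.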